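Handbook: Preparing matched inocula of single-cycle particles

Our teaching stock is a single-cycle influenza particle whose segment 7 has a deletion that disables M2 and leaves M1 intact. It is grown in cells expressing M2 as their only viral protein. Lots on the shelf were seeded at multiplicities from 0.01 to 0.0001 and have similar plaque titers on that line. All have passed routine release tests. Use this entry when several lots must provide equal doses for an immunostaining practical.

Rejecting the sparsely seeded lots would waste good material. Such lots are suspect when complementation makes an entire segment unnecessary, because particles without it can multiply and still form plaques. Our segment 7 still provides M1, which is essential for assembly and is not supplied by the cells. Every spreading lineage must keep the segment, so ordinary plaque matching applies.

1. Thaw one aliquot per lot on ice. Repeated freezing and thawing reduces infectivity.
2. Plate tenfold dilutions in triplicate on M2-expressing cells. The particles need complementation to spread, and replicates reduce counting noise.
3. Calculate titer as mean plaques / (fractional dilution × milliliters plated). Use wells with separate plaques, since merged ones lower the count.
4. Treat differences of a few tens of percent cautiously, because the assay alone can vary that much.
5. Dispense cell number × target multiplicity / titer from each lot, and bring all inocula to the same volume. This equalizes both dose and adsorption conditions.
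6. Include a mock-treated well, which shows background staining.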